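A hasty reader of a plant survey takes a pool without viral small RNAs to be uninfected. Yet most of its plants may carry virus. The fragments are made by the host's silencing machinery, which is possibly sluggish during persistent infection.

A repaired relative of the protease cathepsin B can likewise be written off because it fails to take up a labelling probe, although it cuts substrate. Other substitutions possibly hinder probe binding. Each test demands something beyond the property being sought.

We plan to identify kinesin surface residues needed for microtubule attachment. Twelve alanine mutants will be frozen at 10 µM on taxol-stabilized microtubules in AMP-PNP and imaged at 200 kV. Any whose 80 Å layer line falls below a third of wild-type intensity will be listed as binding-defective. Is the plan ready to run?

This score also has a second requirement, so real positives can fail it. As sequencing needs silencing and labelling needs probe binding, the layer line needs heads held in regular positions. A mutant that binds fully but wobbles could put its residue on the list wrongly.

Because the line reflects order as well as occupancy, amend the plan:

1. Image bare microtubules and saturated wild type alongside the mutants.
2. Align and sum segments in real space, without selecting for decoration.
3. Average along the axis, scale to the tubulin wall at matched defocus and protofilament number, and integrate the outer density over a wide band.
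4. Set a provisional coverage cutoff from the spread among saturated replicates.
5. Record substantial density with a weak line as disordered binding.
6. Check those samples and doubtful rejections by co-sedimentation in the same nucleotide and buffer, including a tube without microtubules.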